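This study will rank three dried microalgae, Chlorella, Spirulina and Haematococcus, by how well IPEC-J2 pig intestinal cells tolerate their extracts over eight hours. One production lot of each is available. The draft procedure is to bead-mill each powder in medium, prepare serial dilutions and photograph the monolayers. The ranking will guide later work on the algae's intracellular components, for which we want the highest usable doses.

A ranking taken from directly milled powders could put the algae in the wrong order for this purpose and set doses far too low. Over exposures of up to eight hours, IPEC-J2 cells tolerate roughly ten to a thousand times more Chlorella or Spirulina extract when the powder is washed before disruption, whereas Haematococcus changes little or not at all. We will therefore determine two limits per lot.

**Preparation.** Each powder will be suspended at 10% w/v in isotonic medium and divided equally. One portion will be washed twice in medium by low-speed centrifugation and restored to its original volume, with the washes retained. Both portions will be bead-milled at 4°C, examined microscopically for breakage and centrifuged at 200 × g for 10 minutes. Supernatant aliquots will be held at −70°C.

**Exposure.** Each lot's two extracts and washes will share a plate with medium-only controls for eight hours. Doses, expressed as starting powder, will fall tenfold from 1% to 0.0001%, followed by finer spacing near the limit.

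**Endpoint.** The limit will be the highest dose with no more rounding or detachment than the control. Damage from the washes will show that harmful material was removed. Some residual toxicity is expected, particularly from Spirulina.

**Interpretation.** Where the limits agree, washing will be dropped. Where washing improves tolerance, we will measure protein in both extracts, subtract a medium blank and compare the limits at equal protein. An advantage that vanishes will be counted as lost material. One that persists will justify washing, once the activity of interest is confirmed in that extract.

**Reporting.** Both limits and both rankings will be assigned to the lots tested, since the differences may come from production rather than species. Follow-up work will use half the chosen preparation's limit, with cell health confirmed in each run.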